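In freely fed male Wistar rats eating chow during the light phase, gut fullness calculated from intake predicts the wait until the next meal better than the usual satiety ratio does. That ratio, the interval after the first meal divided by that meal's size, mispredicts waits across a wide range of meal sizes.

The likely reason is that food left from earlier meals makes meal size a poor guide to fullness. Alternatively, the gain may come simply from using all meals and not forcing the wait to be proportional to meal size.

For such rats, predict intervals from fullness, but expect wide scatter. Starting from zero after a long pause, calculate fullness x through each animal's feeding bouts:

x_start = max(0, √x_previous_end − k × gap/2)²

x_end = x_start + grams eaten

Here, gap is the time since eating stopped. With grams and seconds, use k = 0.00055 for male Wistar rats on chow. For other animals, other diets or drugs that slow the gut for hours, check k by measuring emptying. If x grams clear in time T, k = 2√x/T.

A workable recipe is to pool animals within one treatment, light phase and feeding state, then fit interval = a + b × fullness at meal end. Compare groups by predicted intervals at matched fullness within the observed range.

In darkness or after fasting, fullness still predicts intervals, but they depend on it much less. An advantage over the ratio isn't established there, or in females, other strains, other diets or mice, so run the check below in those cases.

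The ratio is fine for ranking groups given one fixed-size meal on an empty gut, since it ranks them just as the interval does. Total intake, meal counts and feeding rates need no fullness model.

To choose a method, use existing control records from one phase and feeding state, fixing k beforehand. Set some animals aside. In the rest, calculate the ratio and fit two lines with intercepts to all meals, one on meal size and one on fullness. Then compare prediction errors in the animals set aside.

- If nothing beats guessing the mean interval, report intervals and meal sizes separately.
- Otherwise, if the ratio does as well as both lines, keep it.
- If the meal-size line beats the ratio and does at least as well as fullness, use that simpler line.
- If fullness wins, use it, and repeat your analysis at 0.5 and 1.5 times k. If your conclusions change, measure emptying before relying on them.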